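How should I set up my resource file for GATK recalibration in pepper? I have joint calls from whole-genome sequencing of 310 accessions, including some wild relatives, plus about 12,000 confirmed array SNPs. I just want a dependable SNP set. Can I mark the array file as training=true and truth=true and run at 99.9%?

**Best answer:** Hard-filter those markers first, using their annotations in your own joint calls. Exclude any with QD < 2, FS > 60, MQ < 40 or SOR > 3, put both flags on the remainder, and recalibrate the complete raw VCF.

A confirmed SNP can still be mismapped or strand-biased in your reads. Left in, such sites become examples of good calls, and the 99.9% target pushes the cutoff down until nearly all of them pass. Many likely false SNPs then get through with them.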